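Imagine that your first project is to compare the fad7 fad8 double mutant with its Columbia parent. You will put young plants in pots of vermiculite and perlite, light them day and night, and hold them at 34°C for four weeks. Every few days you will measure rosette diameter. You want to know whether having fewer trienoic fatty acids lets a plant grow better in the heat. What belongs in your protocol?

An experienced grower would spot that these are open pots spending weeks above 32°C, with no humidity specified. Both genotypes need roughly 80% relative humidity or more to keep growing there, though that is growers' lore and not yet firmly tested. If both stall in ordinary air, you haven't established either one's heat limit, and you may miss a real difference. When humidifying is expensive, try it first on a few plants alongside normal conditions and sub-irrigation, counting new leaves. When it is just a setting, choose at least 80% from the outset.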